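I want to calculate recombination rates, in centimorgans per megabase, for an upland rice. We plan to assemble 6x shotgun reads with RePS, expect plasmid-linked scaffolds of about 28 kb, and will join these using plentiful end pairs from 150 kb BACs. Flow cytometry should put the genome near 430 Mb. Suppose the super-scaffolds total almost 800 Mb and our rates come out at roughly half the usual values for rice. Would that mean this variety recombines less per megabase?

Going straight from plasmid scaffolds to BAC pairs is the usual route, but in rice assembled with RePS it can nearly double the span when inserts are about five times the scaffold length, even with dense ends. Doubling the megabases halves your rates. An 800 Mb span for a 430 Mb genome therefore points to an inflated denominator. Each pair jumps several scaffolds, and the skipped neighbors probably form interleaved chains that count one another's sequence as gaps.

Rebuild the physical distances in this order.

1. Return to the plasmid scaffolds and obtain a close, collinear rice assembly. It needs no new sequencing, and a fragmented draft can serve. Indica and japonica drafts at about 6x work for each other.
2. Align the assemblies. Join scaffolds that unique anchors place consecutively on the relative, requiring at least two pieces of evidence per link.
3. Take order, orientation and approximate gap sizes from the relative, but never bases.
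4. Only now add the BAC pairs, then anchor to the genetic map.
5. Compare the total span, gaps included, with the flow cytometry value. If you estimate genome size from the assembly, omit the borrowed gaps, which describe the relative.
6. Check marker order within super-scaffolds. This tests long-range structure, although it does not verify local joins, and borrowed order can conceal real rearrangements.

In rice, the whole procedure yields megabase super-scaffolds that largely agree with the genetic map. Expect highly repetitive reads to stay unassembled and about a tenth of the assembled sequence, holding very few genes, to stay unmapped. If no relative is suitable, 40 kb fosmid end pairs are the first bridge to try.

Set the halved rates aside and recalculate on the bridged assembly, marking the intervals whose lengths include borrowed gaps.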